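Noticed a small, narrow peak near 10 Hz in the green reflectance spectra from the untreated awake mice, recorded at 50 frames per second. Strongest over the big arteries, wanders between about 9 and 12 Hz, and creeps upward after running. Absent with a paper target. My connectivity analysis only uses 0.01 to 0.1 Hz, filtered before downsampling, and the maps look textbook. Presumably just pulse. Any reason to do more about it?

No, that's the pulse, and your processing already deals with it. A frequency of 9 to 12 Hz is 540 to 720 beats per minute, which is normal for an awake mouse. The arterial location and rise after running both fit, and the clean paper target argues against lamp or camera artifacts.

At 50 frames per second, both the heartbeat and its second harmonic fall below the 25 Hz Nyquist limit. Filtering before downsampling then keeps them from folding into your 0.01 to 0.1 Hz band, so a notch filter or cardiac regression would add nothing useful.

Revisit it only if you lower the frame rate or interleave colors, keeping each channel at about 30 frames per second or more. Otherwise, save a representative spectrum for your methods and carry on with the analysis.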